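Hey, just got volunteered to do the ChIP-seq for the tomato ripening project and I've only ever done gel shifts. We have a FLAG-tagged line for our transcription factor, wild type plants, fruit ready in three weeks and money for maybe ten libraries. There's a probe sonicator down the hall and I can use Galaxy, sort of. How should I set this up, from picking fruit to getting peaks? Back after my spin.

Do anti-FLAG ChIP on three tagged and three wild type replicates, plus one pooled input per genotype, leaving two libraries spare.

1. Now, confirm the tag by western and practice shearing on shop tomatoes.
2. Harvest stage-matched pericarp when your factor peaks, about 3 g per replicate.
3. Dice, vacuum infiltrate with 1% formaldehyde for 15 minutes, quench with 125 mM glycine, rinse and freeze.
4. Grind, isolate nuclei and sonicate in pulses on ice to 200 to 500 bp.
5. Save 5% as input, immunoprecipitate overnight with M2 antibody, wash, reverse crosslinks and purify.
6. Check a gel shift target by qPCR, aiming for fivefold over wild type before making libraries.
7. Sequence 25 million read pairs each.
8. In Galaxy, run Bowtie2 and MACS2 against input, keeping reproducible peaks absent from wild type.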